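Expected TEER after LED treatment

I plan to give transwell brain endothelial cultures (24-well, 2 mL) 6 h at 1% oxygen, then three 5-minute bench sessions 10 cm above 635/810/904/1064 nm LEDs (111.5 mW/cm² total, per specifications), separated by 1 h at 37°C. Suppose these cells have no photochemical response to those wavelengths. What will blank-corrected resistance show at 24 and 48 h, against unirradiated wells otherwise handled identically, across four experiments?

With photochemistry excluded, I'm left wondering whether the LEDs could change the barrier by heating it. Five minutes at 111.5 mW/cm² delivers about 33 J/cm², or roughly 65 J over a 1.9 cm² well. Two millilitres of medium takes about 8.4 J per degree, so complete absorption without losses would warm it by nearly 8°C. That would matter if it started and stayed in the incubator.

But medium is largely transparent here. Over roughly 1 cm, water absorbs almost nothing at 635 nm, about 2% at 810 nm, 7% at 904 nm and 12–15% at 1064 nm. Phenol red, clear plastic and a monolayer add little. Taking 5–10% overall, I get roughly 0.4–0.8°C per session, and less if the irradiance at the plate falls below specification. The 10 cm air gap also limits heat transfer from the housing.

Against that, a warm plate on the bench probably loses a few degrees in five minutes. The irradiated wells should therefore just cool slightly less, whereas lasting heat stress would need several degrees above 37°C. Nor can warmth accumulate, since each hour in the incubator resets it. Resistance does depend directly on temperature, but that difference will be long gone by the first reading.

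I expect blank-corrected resistance to be essentially the same in irradiated and unirradiated wells at both 24 and 48 h. Any hypoxic decline and recovery should be shared, with ordinary scatter and no consistent treatment effect across the four experiments.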